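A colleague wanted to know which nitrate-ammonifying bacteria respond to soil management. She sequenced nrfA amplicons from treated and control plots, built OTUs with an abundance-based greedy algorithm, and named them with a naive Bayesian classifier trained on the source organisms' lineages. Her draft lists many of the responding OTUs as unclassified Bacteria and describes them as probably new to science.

The labels could explain this apparent novelty. A single nrfA clade can span several phyla, so even a familiar sequence may divide the classifier's votes among unrelated taxa. She should assign each reference to its clade on a protein tree, prefix every rank accordingly (`CladeB_Bacteria;CladeB_Phylum;` and onward), and classify again. Votes can then collect on the clade, which she should report with the deepest supported taxon. Held-out references will show how accurate the names are. She should also recluster with OptiClust, because greedy merging can coarsen names and hide treatment effects.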